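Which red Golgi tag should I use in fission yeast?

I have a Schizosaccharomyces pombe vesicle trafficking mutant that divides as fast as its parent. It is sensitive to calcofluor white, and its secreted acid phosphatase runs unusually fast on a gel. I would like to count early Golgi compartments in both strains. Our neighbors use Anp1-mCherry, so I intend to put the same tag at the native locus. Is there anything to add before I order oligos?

I would change the marker first. Your phenotypes suggest impaired glycosylation and wall assembly, and Anp1 is a mannosyltransferase subunit that serves both. A tag may weaken it just enough that the mutant cannot cope, however well the untagged strain grows. Anp1 also needs retrograde transport to stay in the Golgi. If that is faulty, intact cisternae can become too dim to count, even with a smaller tag.

1. Write down the affected processes, which here are trafficking, wall assembly and probably glycosylation.
2. Cross off candidates in those pathways, including backups. That removes Mnn9 and also Vrg4, which supplies these enzymes with GDP-mannose.
3. Among the remaining Golgi proteins, favor one that someone has already tagged in your mutant.
4. Transform parent and mutant side by side, including a control locus known to accept a tag. If only your candidate fails, and only in the mutant, suspect a genetic interaction and switch. Rare colonies may carry suppressors or shortened tags. To test lethality, tag a heterozygous diploid and dissect tetrads.
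5. Confirm the new marker's compartment by colocalization with Anp1 in the parent.
6. In both strains, compare it with a late Golgi marker, such as the Sec7 homolog Sec72, and measure whole-cell and punctate fluorescence before counting. A lower total suggests less protein, while a lower punctate share suggests relocation. Either can mimic missing cisternae.
7. Restore the wild-type gene and check that any difference reverses.

The evidence for tag intolerance is thin. It rests on one budding yeast deletion, ecm9Δ, in one background, with lethality unconfirmed by tetrads, so step 4 is your test of any fusion in S. pombe. Yol107w is the starting choice in ecm9Δ because it accepts 3×EGFP there, but your species and your red tag need their own validation.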